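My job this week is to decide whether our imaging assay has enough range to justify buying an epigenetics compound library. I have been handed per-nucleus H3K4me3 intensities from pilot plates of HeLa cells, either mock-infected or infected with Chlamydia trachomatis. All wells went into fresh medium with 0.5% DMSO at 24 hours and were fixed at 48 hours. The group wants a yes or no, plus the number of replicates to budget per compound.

Replacing the medium a day into this infection partly suppresses the hypermethylation measured a day later. Every pilot well was refed, so the infected-to-mock gap probably understates the range available. Hits could still be detected that way, but I might overbudget or reject a usable assay. At equal noise, required replication scales with one over the effect squared, so even a moderate loss matters.

These files cannot tell me the size of that loss. I need another plate before answering.

I will run infected and mock triplicates that are untouched, refed only, refed with DMSO as before, or given DMSO in their existing medium. For the last group, I will mix 2.5 µL into 100 µL taken from the 500 µL well and return it.

Untouched wells will show the full gap, and refed wells will show how much we gave away. I expect direct addition to retain it, though that needs confirming. If it does, I will base the purchase and replicate count on that group's gap and well-to-well variation, and dose the library identically. The budget must also cover inclusion staining, since antibacterial compounds could look like hits.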